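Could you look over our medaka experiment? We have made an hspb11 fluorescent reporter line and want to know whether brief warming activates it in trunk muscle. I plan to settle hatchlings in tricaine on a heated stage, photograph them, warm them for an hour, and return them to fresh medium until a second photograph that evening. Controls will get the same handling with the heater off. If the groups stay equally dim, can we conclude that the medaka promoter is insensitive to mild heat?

That conclusion would not follow, because all your heated fish are anesthetized. In two-day-old zebrafish embryos, an hour at 37 °C induces hspb11:GFP, but routine tricaine (643 μM) during that hour alone eliminates the rise. Heat probably acts there through increased muscle activity. The block may or may not extend to medaka hatchlings, and your heater-off control cannot reveal it, so run this check first.

1. Divide siblings into four groups of 20–30: heated without tricaine, unheated without tricaine, heated with tricaine, and unheated with tricaine. The drug-free pair is the essential addition.
2. Use buffered tricaine at your intended dose, and apply your planned warming for the hour. Use matching chambers and measure the water temperature, so that swimming and still fish get equal heat. Skip the initial photograph, since the unheated groups supply the baselines.
3. Wash all four groups and return them to rearing temperature.
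4. Wait 4–5 hours, add tricaine to each group just before imaging, and use identical microscope settings.
5. Within each anesthetic condition, subtract mean unheated trunk fluorescence from mean heated fluorescence.

If only the drug-free fish respond, tricaine is masking your reporter and must stay out during warming. If both pairs respond equally, your stage protocol is acceptable under these conditions. If neither responds, you have yet to show that the stimulus and readout work, so check the heating, the optics and the new line before making a claim about the promoter.

Should you find masking and want to explain it, add a heated and unheated pair paralyzed by an independent method. Losing induction again would support a need for muscle activity, whereas keeping it would point to another action of tricaine.

Start with the four groups, and use anesthesia during warming in the main experiment only if it leaves induction intact.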